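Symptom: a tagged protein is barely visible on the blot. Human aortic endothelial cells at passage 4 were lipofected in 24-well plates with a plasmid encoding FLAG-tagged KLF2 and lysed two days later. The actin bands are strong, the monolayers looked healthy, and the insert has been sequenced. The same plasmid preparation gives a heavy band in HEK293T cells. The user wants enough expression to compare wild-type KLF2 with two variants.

A quick diagnosis of poor delivery misses a likely second limit. Cytosolic plasmid can activate cGAS–STING and the kinases TBK1 and IKKε, whose interferon response suppresses the transgene. Extra DNA helps inconsistently, and overnight complexes can kill these cells. Temporary kinase inhibition with MRT67307 should give roughly four to five times more protein, even in complete medium.

1. Seed 40,000 cells per well the day before.
2. Use only 100 ng DNA (2.5 µg per million cells). Mix it with 0.2 µL P3000 in 50 µL Opti-MEM, combine with 0.75 µL Lipofectamine 3000 in another 50 µL, and wait 10 minutes.
3. Add MRT67307 to 5 µM final, then immediately add the complexes.
4. Rinse at 4 hours, or earlier if cells look stressed, and **add fresh medium containing 5 µM inhibitor again**. Four hours of treatment alone is ineffective.
5. Wash out the inhibitor at 24 hours and lyse at 48 hours.

The mechanism is inferred, so confirm the gain against an inhibitor-free transfection. Give empty-vector controls identical DNA and drug exposure.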